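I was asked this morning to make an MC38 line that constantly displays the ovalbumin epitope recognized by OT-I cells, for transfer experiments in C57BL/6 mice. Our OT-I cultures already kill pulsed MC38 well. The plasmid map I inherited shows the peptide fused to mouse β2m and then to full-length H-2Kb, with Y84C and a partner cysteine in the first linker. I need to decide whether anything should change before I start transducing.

Mouse β2m alongside a disulfide trap makes me pause, so I should recall where that combination causes trouble. It is in trimers whose heavy chain has HLA-A2 α1 and α2 on an H-2Kb α3 domain. Those can be invisible to a good TCR, as can the Y84A version. For that molecule I would begin with human β2m, unchanged Y84 and H74L, without knowing which of them was essential.

My map shows H-2Kb from end to end. There are no human domains, and mouse β2m is this heavy chain's natural partner. The trapped, fully mouse trimer is well established, so I will use the plasmid unchanged.

I will transduce, sort with an antibody specific for this peptide bound to H-2Kb, and make an irrelevant-epitope line in parallel. Next I will check OT-I killing and cytokine release on both, keeping pulsed MC38 as my positive control. Before any transfers, I will compare tumor growth with the parental line. My write-up should mention that this model bypasses ovalbumin processing.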